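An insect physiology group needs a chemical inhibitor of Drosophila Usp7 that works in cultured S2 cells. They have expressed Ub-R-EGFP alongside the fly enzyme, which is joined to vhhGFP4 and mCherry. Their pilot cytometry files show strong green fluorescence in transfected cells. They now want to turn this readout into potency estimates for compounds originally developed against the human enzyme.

The reporter's steady level is its synthesis rate divided by its degradation rate constant. A recruited enzyme can slow degradation by removing ubiquitin, but a tightly bound fusion can also slow it without catalysis, possibly through shielding. If binding already prevents most degradation, blocking catalysis changes little, and potent compounds appear inactive. The nanobody alone underestimates this protection, while subtracting the true background leaves almost nothing to measure. The tether must therefore be weak enough to allow degradation but strong enough to deliver the enzyme.

1. Test untethered Usp7. If it rescues the reporter well, omit recruitment.

2. Otherwise, fuse vhhGFP4 carrying R35Q to mCherry and then Usp7. The relevant arginine lies just before the conserved framework 2 tryptophan. Expect to sacrifice roughly half the active rescue to remove most of the background.

3. Express active, catalytically dead and enzyme-free versions with the reporter.

4. Since rescue rises with expression, bin cells logarithmically by mCherry and fit mean EGFP against mean mCherry with a four-parameter logistic curve. Interpolate M, the mCherry level at which EGFP crosses a threshold set from untransfected cells. A better construct needs less expression, so relative activity is M(reference)/M(test).

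5. Choose a tether that separates active from dead enzyme while keeping a strong signal. If the dead fusion stays bright, try E103Q in place of R35Q. If the active fusion resembles untethered enzyme, binding is too weak, as expected with both mutations together.

6. Confirm dimming with an inhibitor validated against the fly enzyme, if one is available.

7. Treat stable pools with dilution series for 16–24 hours and fit EGFP relative to untreated cells for IC50 values. Counterscreen against a second tethered deubiquitinase.

Support for this design comes from truncated USP7 and USP28 in human 293T cells, so the active-versus-dead check is essential in S2 cells. The readout also depends on K48-linked chains and bypasses natural substrate recognition.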